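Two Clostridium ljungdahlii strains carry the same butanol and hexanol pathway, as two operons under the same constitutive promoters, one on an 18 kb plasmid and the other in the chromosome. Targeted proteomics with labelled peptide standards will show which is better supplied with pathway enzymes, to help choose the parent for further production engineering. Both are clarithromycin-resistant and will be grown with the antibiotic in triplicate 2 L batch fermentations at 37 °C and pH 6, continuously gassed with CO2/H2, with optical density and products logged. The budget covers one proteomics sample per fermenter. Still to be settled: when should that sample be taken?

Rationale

Expression strains are conventionally compared in mid-exponential phase, when balanced growth on a plentiful soluble substrate makes one sample representative. On CO2/H2, that interval may be brief. Energy yield is low, hydrogen transfer can become limiting, and much of the alcohol is likely to form as growth slows and acetate has accumulated. The enzyme supply relevant to choosing a production parent is the supply remaining at that stage, days into the run.

Shared constitutive promoters might seem to make timing irrelevant, but they preserve the ranking only if relative gene dosage stays constant. The chromosomal operons are inherited reliably, whereas an 18 kb plasmid can change in copy number, rearrange or be lost. An early sample could therefore record a multicopy advantage that has faded by the time most product is made.

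Clarithromycin limits this risk without removing it. It is comparatively acid-stable, nonvolatile and not consumed by the usual ribosomal methylase resistance, so wholesale failure of selection at pH 6 is unlikely. Selection nevertheless demands only enough marker for survival, and guarantees neither high copy number nor intact operons. Sampling at the very end would capture any such drift, but lysis and protein degradation would then confound the comparison. Labelled peptides correct for measurement variation and cannot repair that. A fixed clock time is also unsuitable, because plasmid burden may lengthen the lag or slow growth, leaving the strains in different states.

Each fermenter will therefore be sampled at its own transition into stationary phase, when optical density is levelling off and butanol and hexanol are still rising. The trigger will be fixed beforehand from the logged measurements, as the first reading at which the daily gain in optical density falls below about a quarter of that vessel's maximum. A reversal of ranking between early and late growth is only a possibility, but confidence is fairly high that this point gives the more useful basis for selecting the parent.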